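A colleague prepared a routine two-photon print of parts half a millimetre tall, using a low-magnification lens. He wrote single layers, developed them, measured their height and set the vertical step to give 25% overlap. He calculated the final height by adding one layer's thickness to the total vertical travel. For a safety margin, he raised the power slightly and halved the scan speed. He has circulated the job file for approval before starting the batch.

Set the vertical step from developed multilayer blocks before releasing this batch. The height calculation assumes that the stack survives the solvent, which overlap alone does not ensure. With these optics, a single layer can suggest a step about five times too large, leaving parts undersized, misshapen or lost. Weak curing at the layer margins is a plausible but unmeasured cause.

The safety margin offers little protection. Additional power and slower travel cannot be relied on to bind widely separated layers, and halving the speed doubles the scanning time.

He should print half-millimetre blocks over a range of steps extending below a tenth of his current choice, at several exposures that single layers tolerate. Substrate preparation, line spacing and development must match production. Using side views, he should select the largest step that reproducibly preserves both shape and intended height. He can then raise the speed, recheck survival, and compare one real part before and after development.

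Simply dividing by five would not be enough, because that factor is known from only one resin and objective.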